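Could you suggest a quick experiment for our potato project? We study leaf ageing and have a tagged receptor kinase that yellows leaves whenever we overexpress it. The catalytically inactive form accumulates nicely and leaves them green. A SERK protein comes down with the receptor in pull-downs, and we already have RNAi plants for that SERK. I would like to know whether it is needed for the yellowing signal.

Most people would score yellowing in the RNAi plants. However, losing a partner can deplete a receptor even though disabling its kinase increases it, so greener leaves could just contain less receptor. Your pair may differ, so compare abundance before symptoms appear.

If it drops, co-express the receptor in ordinary potato with a neutral control, wild-type SERK or dominant-negative SERK, adjusting inocula to equalise receptor levels. Immunoprecipitate it and divide its Pro-Q Diamond phosphate signal by its Sypro Ruby protein signal. Less yellowing and a smaller ratio than with wild-type SERK support a signalling requirement.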